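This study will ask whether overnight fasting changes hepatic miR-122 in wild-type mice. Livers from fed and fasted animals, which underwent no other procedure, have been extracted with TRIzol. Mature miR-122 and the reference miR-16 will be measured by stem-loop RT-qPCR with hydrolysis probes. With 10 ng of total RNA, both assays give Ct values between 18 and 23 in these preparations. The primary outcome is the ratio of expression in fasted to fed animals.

We considered whether carried-over DNA could affect this outcome. DNA encoding a precursor can add signal that no-RT controls miss, which matters after plasmid transfection and possibly for scarce miRNAs. These animals received no construct, and both miRNAs are abundant. Even 10 ng of pure genomic DNA would be expected to give a Ct in the mid-thirties, more than ten cycles later than our samples, or roughly a thousandth of their signal at most. We will therefore use the RNA as extracted, without DNase.

Each 15 µL reverse transcription will receive 10 ng RNA, after we confirm that ΔCt is constant from 10 to 20 ng. Groups will be balanced across plates, with routine negative controls, and technical replicates will be averaged.

For each mouse, ΔCt will be Ct(miR-122) − Ct(miR-16). After checking reference stability and amplification efficiencies, we will compare groups by Welch's t-test on ΔCt. We will report 2^(mean ΔCt fed − mean ΔCt fasted) with its 95% confidence interval, without attributing the result to any single 3′ variant.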